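A protein looks no more concentrated at a worm embryo's division spindle than fluorescent dextran does, so you conclude that it isn't enriched. You could be wrong. Dextran, the supposedly passive marker, collects there itself once the nuclear envelope breaks down, for reasons nobody knows. Being a standard reference doesn't make a substance a bystander.

Now let's try some immunology.

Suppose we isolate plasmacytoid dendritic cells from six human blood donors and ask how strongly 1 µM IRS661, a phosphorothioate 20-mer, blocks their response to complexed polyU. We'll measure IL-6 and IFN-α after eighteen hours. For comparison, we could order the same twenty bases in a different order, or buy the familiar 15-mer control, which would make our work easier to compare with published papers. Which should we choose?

Either way, we're appointing a molecule to represent nothing happening, and anything it does will end up in our ratio. The 15-mer is our dextran, recommended by habit. If it raises cytokine output, our denominator swells, just as in the embryo. There, a smaller ratio hides enrichment. Here, it reads as extra inhibition.

And we have grounds for suspicion. In mouse cells, 1 µM of this control can induce IL-6 and IFN-α unaided and amplify polyU-driven IL-6, although agonist-driven IFN-α hardly budges. That comes from one laboratory, and doesn't establish what human cells do.

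So take the scramble, at 1 µM, keeping the backbone, destroying the 5′ inhibitory motif and avoiding CpGs and guanine runs. Then make it earn its place. For each donor, set it beside vehicle in medium, with transfection reagent and with complexed polyU. On both cytokines, it should add nothing and take nothing away.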